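Tests with a common weakness can agree and still be wrong. In mouse tissue, antibodies against two parts of a repeat protein can both find nothing, although denatured extracts contain it. Both need an accessible target, which the protein's shape possibly denies them.

In flies, RNA interference and CRISPR cutting in body cells can both cause sickness, although inheriting a disabled gene does no harm. Possibly separate artifacts look alike, since both methods are judged by a symptom with many causes.

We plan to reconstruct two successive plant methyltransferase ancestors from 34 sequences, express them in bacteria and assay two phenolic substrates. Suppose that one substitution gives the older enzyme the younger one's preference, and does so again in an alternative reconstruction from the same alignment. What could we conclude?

Both confirmations draw on one source, so its faults would survive repetition. Here the alignment is the common weakness, as access was for the antibodies. Sparse sampling can merge later, independent gains into one ancient change, and a potent residue passes the assay whatever its age. You could conclude sufficiency, but the substitution may never have occurred on that branch.

1. Gather all usable homologs, especially early-branching members of each lineage and close outgroups.
2. Re-estimate the tree and ancestors, and count the residue's origins.
3. Test the revised candidates in the revised older ancestor.
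4. Name a likely historical cause only if placement and effect both hold.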